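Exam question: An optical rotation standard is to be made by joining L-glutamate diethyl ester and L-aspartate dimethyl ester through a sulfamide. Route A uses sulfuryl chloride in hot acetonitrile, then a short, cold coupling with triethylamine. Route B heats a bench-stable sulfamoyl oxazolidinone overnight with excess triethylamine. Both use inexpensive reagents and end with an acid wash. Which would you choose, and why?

Model answer: Route B holds a molecule with several reactive sites under forcing conditions while assuming that only one responds. Groups regarded as spectators often react too, so the intended form is diluted by related ones. An aryl azide, supposedly idle without its click partners, can at millimolar levels attach to a reactive protein cysteine.

Here the supposed spectators are the α-hydrogens, which hot base probably removes reversibly. Inverting 10% of each centre independently would give 18% of the wrong diastereomer. It would survive the wash, and the rotation would describe a mixture.

Choose A. On limited evidence, B can scramble these esters even when run as published, so doubled NMR signals must be anticipated and never dismissed as a trace impurity. A keeps heat and base apart. Heat the first hydrochloride with 3.3 equivalents of sulfuryl chloride for 24 hours without base. Mix the crude sulfamoyl chloride with 1.1 equivalents of the second hydrochloride in dichloromethane, cool in ice, add triethylamine last, and allow 30 minutes at room temperature. Measure the crude diastereomer ratio, and confirm enantiomeric purity by chiral HPLC.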